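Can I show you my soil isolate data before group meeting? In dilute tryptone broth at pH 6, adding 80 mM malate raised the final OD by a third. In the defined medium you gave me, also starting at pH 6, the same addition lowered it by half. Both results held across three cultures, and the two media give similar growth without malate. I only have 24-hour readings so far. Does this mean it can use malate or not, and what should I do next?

Yes, and it's worth showing, but these data don't yet tell you whether it uses malate. The gain in tryptone fits malate use, although buffering could also explain it. The drop in defined medium doesn't rule it out, because a usable substrate can also inhibit at 80 mM.

My first suspect for that drop is malate binding magnesium, calcium or iron, which can be limiting in defined media. Next is salt stress, since neutralized malate brings roughly 150 mM sodium if you used NaOH or the sodium salt. Check the recipe's buffer too, as strong phosphate, around 100 mM, can be harmless alone yet make an otherwise helpful acid inhibitory, though that may not hold for your isolate. It could also be pH drift, as malate consumption raises pH, or simply slower growth caught at 24 hours.

Measure the pH of your finished cultures today if you still have them. Then run the defined medium with 0, 5, 10 and 20 mM malate as the only carbon source, using washed cells, the least MES that holds pH (try 20 to 50 mM) and your usual carbon source as a positive control. Follow OD for 72 hours. Yield rising with dose is good evidence of use, and malate disappearance by HPLC or enzyme assay confirms consumption in either medium. Check that you have L-malate, as the D form may go unused.

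Alongside, repeat the original 80 mM condition with and without an extra 5 mM magnesium, and include an NaCl control matched for ionic strength (about 220 mM). If the medium is strongly buffered, also try 10 and 50 mM buffer, each with and without malate, and record final pH. For the meeting, say that the effect is reproducible and medium-dependent, with utilization still to be tested.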